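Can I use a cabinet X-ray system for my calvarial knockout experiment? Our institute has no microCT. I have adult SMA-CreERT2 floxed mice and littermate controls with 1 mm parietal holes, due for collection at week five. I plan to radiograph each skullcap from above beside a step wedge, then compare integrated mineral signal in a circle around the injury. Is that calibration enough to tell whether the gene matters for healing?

Calibration helps, but the bigger issue is that each pixel sums everything the beam crosses: outer new bone, old skull and new bone underneath. That bottom, dural layer accounts for some 60% of the repair, and your Cre hardly touches it. You could lose half the bone at the targeted sites and see your signal move by only several percent. Pooled microCT would have the same weakness.

Take the radiographs as a secondary measure, then send the caps for histology without scraping either side. Ask for decalcified sagittal H&E sections through the middle of the hole. Include a fixed 0.5 mm of neighboring bone, or more if growth extends farther. Using the cement line and collagen pattern as boundaries, draw three separate areas: new bone on top, at the advancing edge and underneath. Get a mean for each in every mouse.

Choose your primary sites beforehand from injured reporters on the same tamoxifen regimen. Expect these to be the top and edge, and test genotype in each. If the underside looks normal, remember that most of its cells still have the gene.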